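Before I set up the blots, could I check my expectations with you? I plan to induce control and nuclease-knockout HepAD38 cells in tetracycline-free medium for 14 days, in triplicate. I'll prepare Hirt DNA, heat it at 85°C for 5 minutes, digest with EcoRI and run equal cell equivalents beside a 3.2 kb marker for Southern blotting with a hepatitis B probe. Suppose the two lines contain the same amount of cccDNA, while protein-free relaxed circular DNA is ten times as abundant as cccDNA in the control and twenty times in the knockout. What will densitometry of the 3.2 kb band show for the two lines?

Let's track each form. At 85°C in low-salt buffer, relaxed circular DNA separates into faster-running single strands. The interlinked cccDNA strands snap back, and EcoRI cuts them once to give 3.2 kb duplexes.

Could the separated strands reanneal and join that band? If a fraction f does, our knockout-to-control ratio becomes (1 + 20f)/(1 + 10f). One percent gives 1.09, while a 1.5-fold difference needs about ten percent.

As a rough estimate, a million cells with 100 relaxed circles each give a few tenths of a nanogram, or around 10 pM in a small digest. That might reanneal in an hour or so in hot, concentrated salt. In restriction buffer at 37°C, where single strands fold on themselves, we expect tens of hours or longer. A short digest should therefore recover only a few percent at most, and incomplete plus strands would reduce the clean 3.2 kb product further.

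So we expect essentially equal 3.2 kb bands, with a ratio near one. The knockout's extra relaxed circular DNA should appear as roughly twice the single-stranded signal lower down. We should chill promptly after heating, digest for about an hour, and keep the exposure unsaturated.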